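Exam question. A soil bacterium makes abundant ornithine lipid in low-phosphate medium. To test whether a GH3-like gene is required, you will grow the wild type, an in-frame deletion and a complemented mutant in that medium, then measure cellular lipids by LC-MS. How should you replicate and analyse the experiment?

Model answer. Effects on neighbouring genes are the usual concern, and the complemented strain controls for them.

Judging an enzyme by what cells accumulate can mislead when those cells cannot support its reaction. Thus an active GH3-like enzyme may make nothing in living E. coli, possibly for want of free fatty acid, and needs screening in supplemented lysate with plain and hydroxy acids. That problem requires a host of uncertain competence. These cells are the natural producer, already making the lipid in this medium, so the pathway is evidently supplied.

Grow at least three independent cultures per strain, harvest at matched density, and normalise to an internal standard and biomass. Compare cellular ornithine lipid directly. Loss on deletion, restored by complementation, would show that the gene is required.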